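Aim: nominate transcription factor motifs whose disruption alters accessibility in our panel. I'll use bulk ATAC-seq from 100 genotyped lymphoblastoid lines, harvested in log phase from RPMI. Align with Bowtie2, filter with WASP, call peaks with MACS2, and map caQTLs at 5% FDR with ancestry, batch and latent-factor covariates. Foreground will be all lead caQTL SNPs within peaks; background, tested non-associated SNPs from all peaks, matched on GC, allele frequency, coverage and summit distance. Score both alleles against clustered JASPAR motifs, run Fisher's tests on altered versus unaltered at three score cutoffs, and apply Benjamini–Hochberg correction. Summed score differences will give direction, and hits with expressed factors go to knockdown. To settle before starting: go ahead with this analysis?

Several familiar sources of false motif hits look covered to me. WASP addresses allelic mapping bias, the covariates address ancestry and batch, and matching removes the main differences in detection power. Some lead SNPs will merely tag the causal variant, but that should mostly dilute enrichment. Clustering limits motif redundancy, although hits will often identify families rather than individual factors.

I am less comfortable about where the two SNP sets come from. Foreground SNPs lie largely in genetically variable peaks, which may favour B-cell enhancers, while background SNPs come from all peaks. Those enhancers are rich in motifs for factors such as PU.1, IRF and NF-κB, so even an inert SNP there has a greater chance of altering one. Matching GC and coverage reduces this difference without necessarily removing it. Fisher's test could therefore report which motifs populate these peaks, and do so at all three cutoffs. Knockdown might not expose the mistake, because removing a lineage factor can close enhancers directly or indirectly, whatever the nominated SNPs do.

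Direction can separate these explanations. If disruption matters, the allele with the better motif match should consistently be the more accessible one, or the less accessible one for a repressor. Motif abundance alone predicts no such agreement. Summed score differences come close to testing this, but a few large values can dominate a sum, and it will have a sign even when the directions are random.

I would proceed with one change: orient each score difference to the more accessible allele, and require enriched motifs to pass a sign test for consistent direction before knockdown. This may lose factors that act both ways, but it needs no new data. I am moderately confident that peak composition could otherwise add false nominations, though I expect the strongest hits to survive.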